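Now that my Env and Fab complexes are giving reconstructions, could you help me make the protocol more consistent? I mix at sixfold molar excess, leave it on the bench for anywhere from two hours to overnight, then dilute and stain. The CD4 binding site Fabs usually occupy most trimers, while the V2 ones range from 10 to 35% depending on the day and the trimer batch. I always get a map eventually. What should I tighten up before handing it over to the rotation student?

I'd fix the incubation conditions and the time from dilution to stain first, then control the trimer batch. The CD4 binding site Fabs are probably near saturation and so tolerate the variation, while the V2 Fabs are more likely limited by slow binding, dissociation or glycan heterogeneity.

Specify concentrations as well as the ratio, and say whether sixfold means per trimer or per protomer. A good starting point is 0.5 mg/mL trimer with six Fabs per protomer, roughly 1 mg/mL Fab, in TBS. Compare two hours with overnight once, using one batch at a set temperature such as 22 °C. If they match, choose the shorter time. If overnight gives more binding but damages trimers, try it at 4 °C.

Have the grids glow discharged and the stain ready before diluting to about 0.02 mg/mL, because weak Fabs can fall off within minutes. Apply immediately, adsorb for a fixed 10 to 15 seconds, and stain with fresh 2% uranyl formate. Comparing grids made immediately and ten minutes after dilution will show whether this matters. If it does and occupancy stays poor, crosslink the formed complex with about 0.1% glutaraldehyde for five minutes and quench with Tris. Use HEPES or PBS for that incubation.

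Reserve one SEC-purified trimer batch in single-use aliquots for the rotation. Keep the cell line and purification method constant, and check new batches against it by trimer-only grids and PGT145 binding. If occupancy follows the batch, suspect glycosylation or conformation, which longer incubation may not overcome. PGT145 affinity purification can help for apex antibodies, although Fabs that prefer open trimers may then bind less. Since you get maps, keep your construct. If a V2 Fab ever gives no bound trimers and neutralizes better without the N156 glycan, an N156Q version of a stabilized trimer may help by loosening the apex. Check that it still binds PGT145 before purifying that way, and confirm intact trimers by EM before adding Fab.

Finally, score occupancy the same way each time, using similar particle numbers and fixed 3D classification settings. Apex Fabs such as PG9 bind only one per trimer, so process those in C1. Have the student reproduce one CD4 binding site complex and one V2 complex in duplicate before starting anything new.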